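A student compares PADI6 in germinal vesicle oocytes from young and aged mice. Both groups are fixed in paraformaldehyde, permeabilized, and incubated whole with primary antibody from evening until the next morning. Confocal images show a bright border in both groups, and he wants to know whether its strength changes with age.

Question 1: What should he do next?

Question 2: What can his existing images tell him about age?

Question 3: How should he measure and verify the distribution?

Answer 1: He should stain fresh oocytes from both groups on the day they are fixed, with just one hour in primary at room temperature. Washing, an hour in secondary, further washing, and mounting follow. He must not store or block the cells overnight beforehand.

Answer 2: They tell him little. Lengthy incubation after paraformaldehyde can create a border of PADI6 or MATER that the living cell never had, possibly because these lattice proteins are incompletely fixed. Treating both ages alike does not help, since he may just be comparing two artifacts. Allowing still more time for antibody entry would prolong the cause.

Answer 3: He should take unsaturated images through each cell's widest plane and divide the cortical mean by the interior mean, avoiding the nucleus. About one is normal, and any enrichment needs confirming in sections. Because the effect's size is uncertain and other labs report mixed outcomes, he should also keep some oocytes in buffer overnight before the short stain. A ratio that grows with the delay points to handling.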